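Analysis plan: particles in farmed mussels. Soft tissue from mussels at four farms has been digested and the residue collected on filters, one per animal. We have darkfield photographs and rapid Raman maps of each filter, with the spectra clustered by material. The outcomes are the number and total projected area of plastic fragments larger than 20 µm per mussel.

Both outcomes will come from the photographs, because rapid maps leave weak spectra unassigned, especially at edges, and may lose half the particles and two thirds of the area. We will outline particles by local thresholding, validated against hand-marked images for both misses and false detections. Each particle will be identified by library matching of one roughly 20 s spectrum near its centre. Confirmed plastics will be counted and their optical areas summed. Since findings differ between laboratories, we will check map recovery here by dividing mapped area by confirmed optical area.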